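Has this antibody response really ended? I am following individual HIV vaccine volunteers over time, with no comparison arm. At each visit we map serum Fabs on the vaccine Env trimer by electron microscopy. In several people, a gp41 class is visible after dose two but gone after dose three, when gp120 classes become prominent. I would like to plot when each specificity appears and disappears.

You cannot date its disappearance from that trimer alone. Comparing visits has the same weakness as comparing vaccine groups: a minor response can drop out of the images while remaining in serum. Rising strain-specific gp120 antibodies might be obscuring yours.

Find a well-folded, stable Env trimer from a related strain that nobody received. It needs to preserve your gp41 site and react with the sera in ELISA. For every person and visit, make one complex with it and another with the vaccine trimer. Keep Fab amounts, incubation and particle numbers consistent, and track trimer disassembly, which can also remove classes.

Plot each probe's timeline, then a combined timeline that marks a site present whenever either detects it. You need both because the new trimer may miss gp120 responses. A late gp41 class on either means the site is still targeted.

The supporting evidence is thin and the mechanism unproven, so rerun the late vaccine-trimer samples and check by competition. Mark remaining gaps "not detected with these probes."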